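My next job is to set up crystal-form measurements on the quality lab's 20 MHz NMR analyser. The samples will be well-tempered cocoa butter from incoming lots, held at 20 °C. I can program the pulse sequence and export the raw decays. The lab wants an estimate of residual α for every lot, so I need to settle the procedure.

I'll fit restricted distributions to 100 µs of free induction decay plus CPMG echoes, freeing only non-negative amplitudes. One fixed sinc miscalls about a fifth of the signal α at 23 MHz; I expect similar here.

For α, I'll use 20 Gaussians, exp[−½(t/T)²] (T = 11–13 µs); for β/β′, 40 curves, exp[−½(Bt)²]·sin(At)/(At) (A = 0.145–0.190 µs⁻¹), both linearly spaced. I'll optimise B from 0.06 µs⁻¹, then fix it. I'll add 100 log-spaced exponentials each for β/β′ (17–45 µs), semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s).

I'll report class shares as semi-quantitative, checking initial lots by diffraction.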